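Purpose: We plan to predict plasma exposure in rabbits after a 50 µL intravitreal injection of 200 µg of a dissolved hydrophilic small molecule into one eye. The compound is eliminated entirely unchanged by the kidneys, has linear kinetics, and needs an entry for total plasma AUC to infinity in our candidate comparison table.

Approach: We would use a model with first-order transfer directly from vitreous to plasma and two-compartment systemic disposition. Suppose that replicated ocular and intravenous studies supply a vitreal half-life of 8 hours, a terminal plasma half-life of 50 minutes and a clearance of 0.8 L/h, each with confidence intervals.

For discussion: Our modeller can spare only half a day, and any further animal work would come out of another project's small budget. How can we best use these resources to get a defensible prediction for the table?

With linear kinetics, total plasma AUC depends only on how much drug reaches the circulation and how efficiently it is cleared. Our compound leaves entirely unchanged through the kidneys, so everything delivered to the vitreous should eventually pass through plasma. It is already dissolved and is hydrophilic, which gives us little reason to expect a lasting depot in the eye.

We would be applying an intravenous clearance to a much slower input. With a vitreal half-life of 8 hours against 50 minutes in plasma, we expect low concentrations and a plasma tail that follows release from the eye. That would matter if renal clearance changed with concentration, but linearity rules this out. Much of the dose may also leave through the aqueous humour, whereas our model sends it straight to plasma. That detour could delay and lower the peak (results on such delays are mixed), but the aqueous drains into blood, so the area is unchanged. The same goes for any error in how we divide the drug between the two systemic compartments.

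Some of a 50 µL injection could reflux along the needle track. This would reduce exposure in proportion to the loss, but it is a matter of delivery in a particular animal, and our table asks about a delivered dose of 200 µg.

The prediction is therefore dose divided by clearance, or 200 µg divided by 0.8 L/h, which gives 250 µg·h/L. Neither half-life enters the calculation. Dividing the dose by the upper and lower confidence limits of clearance gives the lower and upper limits of AUC. Our proposed model would return the same number, and more rabbits would add little to a clearance we have already replicated.

We can confidently enter 250 ng·h/mL with that interval, described as a prediction assuming complete systemic absorption. It will take our modeller a few minutes, and the other project can keep its animal budget.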